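A hasty reader of a next-day skin blot would say that the antioxidant tempol does nothing to protein damage in inflamed mice. Yet it lowers a damage marker within half an hour. The signal simply returns, possibly because inflammation replaces the damaged proteins once the drug clears.

Normal blood tests can similarly mislead when mice fall ill days after a dose. Heart injury markers may have peaked while the animals looked well, then fallen, probably because release slows and clearance is quick. In each case, a return to the starting value hides an earlier change.

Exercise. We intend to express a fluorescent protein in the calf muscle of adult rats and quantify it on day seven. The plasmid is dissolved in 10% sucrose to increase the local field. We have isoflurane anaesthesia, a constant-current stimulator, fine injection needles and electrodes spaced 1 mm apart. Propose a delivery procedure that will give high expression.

Solution. The method depends on pushing living tissue away from its resting state. Exchange with the surroundings starts reversing such a change at once, so a later step may find nothing left. Sucrose lowers conductance much as tempol lowers its marker, though by an unrelated mechanism, and the pulse must catch that dip. A late pulse would give a weaker field and make the carrier seem useless. Unlike the heart markers, the dip needs no time to develop.

In mouse muscle, even a 50 µL bolus loses roughly 40% of its conductance drop within a minute and the whole of it within five, probably as ions diffuse in and fluid spreads. A minute's wait about halves expression. Rat muscle should be suspected of recovering too, at a rate that needs checking.

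Attach the electrodes to the needle, measure baseline conductance, and ready the stimulator with about double the baseline voltage available. Pulse directly after injection. In a pilot, use separate muscles for delays of zero, one and five minutes, recording expression and conductance (current divided by voltage). If rats behave like mice, the undelayed pulse should give the lowest conductance and the most fluorescence.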